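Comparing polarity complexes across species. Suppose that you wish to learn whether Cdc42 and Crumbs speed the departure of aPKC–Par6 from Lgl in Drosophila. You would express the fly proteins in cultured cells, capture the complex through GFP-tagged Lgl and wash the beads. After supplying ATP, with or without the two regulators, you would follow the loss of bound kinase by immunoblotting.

Two equally fast curves could be misread as showing that the fly complex is unregulated. Washed human aPKCι–Par6α–Llgl2 loses most of its kinase within minutes in ATP alone, which masks regulation. Preloading with Mg-ADP makes its efficient dissociation depend on both ATP and regulators. Whether fly proteins behave likewise is an open question, so compare mock treatment with 10 µM ADP in 10 mM MgCl2 at 16 °C, followed by 100 µM ATP with and without regulators. If ADP suppresses rapid release and the regulators restore it, preload before measuring rates.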